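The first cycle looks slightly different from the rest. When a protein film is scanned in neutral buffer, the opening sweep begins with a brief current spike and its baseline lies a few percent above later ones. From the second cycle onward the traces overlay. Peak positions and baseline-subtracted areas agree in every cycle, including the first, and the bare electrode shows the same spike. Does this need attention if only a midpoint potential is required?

No, this needs no attention. The spike is the charging current that flows when the electrode is stepped from its resting potential to the starting potential, which is why the bare electrode shows it too. The slightly raised first baseline is the background settling. Because the peak positions and areas agree throughout, neither affects your midpoint.

Use the second or a later cycle, subtract the baseline, and average the oxidation and reduction peak potentials. Report that value with the reference electrode, pH, temperature and scan rate, and say which cycle you used. If you want a tidier opening sweep for a figure, hold at the starting potential for 5 to 10 seconds before scanning.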